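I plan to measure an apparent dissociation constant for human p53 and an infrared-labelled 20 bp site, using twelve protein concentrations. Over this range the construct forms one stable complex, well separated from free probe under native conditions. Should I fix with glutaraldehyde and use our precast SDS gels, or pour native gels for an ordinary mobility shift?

Choosing the gentler method sometimes reflects a mistaken belief that the harsher one leaves nothing to see. Securely held material often survives, and ignoring it is costly when the gentle method cannot answer the question. With p53, a short duplex remains on mildly fixed tetramers and their multiples in cold SDS gels, allowing you to size DNA-bearing assemblies that native gels cannot.

You, however, have one resolved complex and want its affinity, which is just what a conventional shift provides. The fraction of DNA retained through fixation and SDS is unknown, so those intensities could not supply a dissociation constant.

Pour the native gels. Keep the probe well below the expected dissociation constant, let binding reach equilibrium, measure bound and free signal in each lane, and fit the fraction bound against protein concentration.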